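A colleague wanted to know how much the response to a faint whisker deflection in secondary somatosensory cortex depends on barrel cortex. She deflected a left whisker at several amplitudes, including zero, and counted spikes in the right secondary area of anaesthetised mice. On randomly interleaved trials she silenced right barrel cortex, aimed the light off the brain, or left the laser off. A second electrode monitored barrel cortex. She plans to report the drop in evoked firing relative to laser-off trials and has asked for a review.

The outcome here is a spike count from an anaesthetised animal, and that settles the main design question. Silencing one hemisphere causes trouble when an animal must report whether it detected something. Its answers can shift toward "no" with contralateral silencing and toward "yes" with ipsilateral silencing, and a bilateral condition is then needed to separate bias from lost evidence. These mice make no choices, so there is no report to bias. Her comparison with laser-off trials is appropriate, and she should finish it in the ordinary way.

1. Use the barrel cortex electrode to confirm suppression throughout the response window. Include the strongest deflections, where silencing is most likely to be incomplete.

2. Confirm that the light does not directly inhibit the secondary area, and that off-brain light leaves firing unchanged.

3. Count spikes in the same fixed window on every trial.

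4. Within each light condition, subtract the mean count at zero amplitude from the mean count at each other amplitude. This separates evoked firing from changes in spontaneous firing.

5. Plot evoked firing against amplitude for each condition. Wherever the laser-off response is clearly above zero, calculate the fractional loss as 1 − (silenced response / laser-off response).

6. Summarise within each mouse, then give the mean and confidence interval across mice, because neurons from one animal are not independent replicates.

7. State the result as the dependence of this neural response on barrel cortex under anaesthesia.

No additional silencing condition is needed for that claim. If she later moves to awake detection reports, she should test for choice bias in that preparation, since the evidence for it is limited and differs among laboratories. The present analysis can go ahead as planned.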